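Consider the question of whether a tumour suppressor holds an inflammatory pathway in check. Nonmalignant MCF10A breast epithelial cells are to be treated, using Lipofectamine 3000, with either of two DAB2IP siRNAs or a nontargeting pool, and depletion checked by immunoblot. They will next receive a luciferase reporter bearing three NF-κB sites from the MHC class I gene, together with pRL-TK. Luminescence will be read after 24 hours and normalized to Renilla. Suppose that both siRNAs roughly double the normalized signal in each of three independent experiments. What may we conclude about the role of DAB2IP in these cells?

The reporter makes firefly luciferase when NF-κB binds the three sites upstream of a minimal promoter. The cotransfected pRL-TK makes Renilla luciferase from a thymidine kinase promoter, so the ratio largely cancels differences in transfection, cell number and overall expression.

Could the ratio double without any change in NF-κB? A general rise in transcription or translation would lift both enzymes and mostly cancel. Knockdown would instead have to halve Renilla output selectively, or double firefly output through sequences other than the κB sites. The first would be apparent in the raw readings already collected. The second is possible but less likely, since those sites are the reporter's main regulatory input, and DAB2IP acts in TNF receptor and Ras signalling, both of which feed into NF-κB. Neither possibility is a good reason to set aside the direct reading.

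The nontargeting pool shares the lipid and RNA exposure, agreement between two siRNAs makes an off-target effect unlikely, and three independent experiments show that the increase is reproducible.

With depletion confirmed by immunoblot, we may conclude that DAB2IP normally restrains NF-κB-dependent transcription in MCF10A cells, and that reducing it roughly doubles reporter activity under these culture conditions. This supports its role as a brake on the inflammatory pathway, while leaving open the step at which it acts and which endogenous genes respond.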